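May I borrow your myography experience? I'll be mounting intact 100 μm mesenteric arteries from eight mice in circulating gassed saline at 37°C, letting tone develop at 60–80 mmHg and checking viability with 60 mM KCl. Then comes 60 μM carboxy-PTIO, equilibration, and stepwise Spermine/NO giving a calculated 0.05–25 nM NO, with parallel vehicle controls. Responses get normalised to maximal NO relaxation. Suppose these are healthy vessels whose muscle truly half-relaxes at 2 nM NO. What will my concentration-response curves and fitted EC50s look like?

I'd expect sigmoid curves against log NO, centred near 2 nM. Could the endothelium's own NO shift them? It would need to supply a sizeable fraction of that concentration. But you're adding no endothelial agonist, carboxy-PTIO is scavenging throughout, and any steady residual effect is already in your starting tone, with vehicle controls revealing drift. I wouldn't expect much distortion.

So, with your calculated concentrations including the scavenging, you should see almost nothing at 0.05 nM, half-relaxation around 2 nM, and a near plateau at 25 nM, while vehicle vessels hold their tone. Fitted EC50s should scatter around 2 nM, perhaps slightly below if your top dose defines 100%.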